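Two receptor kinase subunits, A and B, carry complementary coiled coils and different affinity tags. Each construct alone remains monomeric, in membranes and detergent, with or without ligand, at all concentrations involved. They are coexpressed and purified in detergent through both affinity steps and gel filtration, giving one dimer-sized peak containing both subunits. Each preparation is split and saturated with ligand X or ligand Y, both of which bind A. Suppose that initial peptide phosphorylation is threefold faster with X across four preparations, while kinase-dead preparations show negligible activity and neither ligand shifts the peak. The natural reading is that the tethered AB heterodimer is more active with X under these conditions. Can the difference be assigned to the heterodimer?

The first thing I'd wonder is whether something other than AB is in that peak. Both ligands bind A, so a little AA dimer responding strongly to X could mislead us, and gel filtration might not separate it from AB. But A alone stays monomeric with or without ligand at all the relevant concentrations, as does B, and the two affinity steps select for particles carrying both tags. That leaves no evident route to homodimers, either during expression or by later reshuffling.

Could free A be doing the work? The subunits stay together through two affinity steps and gel filtration, and if either ligand pulled them apart appreciably, material would move towards monomer size. Neither shifts the peak. That also argues against X assembling the dimers into larger clusters. A column could miss fleeting encounters, but neither subunit self-associates with ligand, and the coiled coils are already paired with each other. We'd be inventing a new interaction that nothing here calls for.

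Then there's the possibility of a passenger kinase. It should copurify with the kinase-dead material too, and that has negligible activity, so the signal depends on the receptor's own active sites. Might the X samples simply contain more enzyme, or enzyme that was more phosphorylated to begin with? Each preparation is split, so both ligands get the same starting material, and the difference holds across four preparations. Saturation takes care of unequal occupancy, and initial rates avoid substrate depletion.

We don't know which subunit does the catalysis, or whether X improves turnover or peptide binding, and an untethered receptor in a membrane might behave differently. But the reading claims none of that. So yes, I'd assign the difference to the tethered AB heterodimer, which is about threefold more active with X than with Y under these conditions.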